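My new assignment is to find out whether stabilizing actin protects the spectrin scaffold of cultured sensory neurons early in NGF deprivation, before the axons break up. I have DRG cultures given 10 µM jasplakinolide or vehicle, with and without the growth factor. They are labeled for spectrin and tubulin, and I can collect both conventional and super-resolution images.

I need to ask both where spectrin remains and how orderly it is. Deprivation leaves it present but disorganized, while this treatment keeps it mostly periodic with occasional stretches missing. Scoring only visible spectrin would flatter the drug.

I'll let tubulin define my sample, far from the cell bodies. Proximal axons appear poorly periodic even in health, although that rests on little evidence and needs checking in my controls. Each axon gets a coverage value, spectrin-positive length over total length, and an order value, the 190 nm autocorrelation peak minus the 95 nm trough. I'll calculate order with and without empty segments.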